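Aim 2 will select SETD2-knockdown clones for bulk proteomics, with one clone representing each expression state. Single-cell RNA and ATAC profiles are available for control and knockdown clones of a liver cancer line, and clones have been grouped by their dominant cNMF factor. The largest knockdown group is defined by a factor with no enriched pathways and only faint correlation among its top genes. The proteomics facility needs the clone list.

Selection will wait until we know whether that group shares a state, because one factor can collect dissimilar cells that no bulk sample represents. We will refit NMF on 30 gene-wise permutations. We will call the factor a variability axis if its high-usage cells are less alike, and its usage tracks observed within-clone dispersion more closely, than the null factors allow. This must survive depth matching, hold within the knockdown arm and agree with ATAC peak entropy, since precedent is limited. If so, the group will be retained as heterogeneous, and several of its clones will go to single-cell assays instead.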